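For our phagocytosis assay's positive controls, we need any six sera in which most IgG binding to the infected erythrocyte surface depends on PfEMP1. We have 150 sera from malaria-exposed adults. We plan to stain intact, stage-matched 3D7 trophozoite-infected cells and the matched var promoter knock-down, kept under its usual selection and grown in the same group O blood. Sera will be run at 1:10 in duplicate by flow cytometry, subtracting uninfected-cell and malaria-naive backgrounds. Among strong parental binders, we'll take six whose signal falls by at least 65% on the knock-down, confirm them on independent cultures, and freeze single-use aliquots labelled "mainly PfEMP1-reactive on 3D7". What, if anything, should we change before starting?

You need only six sera out of 150, so overlooking good ones costs little. The error that matters is choosing a serum whose signal falls on the knock-down for some reason other than loss of PfEMP1.

The selection drug deserves the first look, because only one line receives it. Besides maintaining var silencing, it could slow growth, and younger parasites display less surface antigen. But the line is resistant and you are matching stages. Selection might also shift other surface proteins, such as RIFINs. To mislead you, though, those changes would have to account for a substantial share of a strong adult response, whereas PfEMP1 is expected to be the dominant target. Your 65% threshold leaves some room for that above a simple majority.

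The red cells carry their own antigens as well as housing parasites. Shared group O blood and uninfected-cell subtraction deal with those, while the naive sera account for general stickiness caused by infection.

Serum at 1:10 brings plenty of antibody, including IgM that might compete with IgG. Competition or saturation on the parent would mostly shrink the apparent drop, losing you candidates without admitting false ones. Residual PfEMP1 on the knock-down errs in the same safe direction. Titrating all 150 would therefore buy very little.

Continued culture allows var switching, so a good serum could weaken against later parasites. Your independent cultures already test whether the result repeats, and the label claims nothing beyond 3D7. Freezing can damage antibodies, but IgG generally tolerates a single thaw well, which is all your aliquots will face.

I would change nothing and start the screen, keeping the confirmation on independent cultures as your check. I am confident that sera passing both rounds will deserve the label, and I expect, with slightly less certainty because it depends on your donors' exposure, that you will find more than six.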